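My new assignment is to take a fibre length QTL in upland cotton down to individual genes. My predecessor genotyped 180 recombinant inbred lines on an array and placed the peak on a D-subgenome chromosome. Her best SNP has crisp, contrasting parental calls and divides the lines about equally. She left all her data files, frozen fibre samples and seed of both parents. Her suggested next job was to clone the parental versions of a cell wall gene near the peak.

Cloning two versions assumes that there are two to clone. Cotton has A and D subgenomes, and if one parent has exchanged this D stretch for an extra A copy, the probe could be calling A as the alternative allele. The lines would still divide equally. Support for that mechanism is slim and comes from rape, so I cannot guess the odds here, but checking for presence is cheap.

The most useful file will be the one from before filtering. I will sort it by coordinate and look for consecutive markers that are blank in one parent and the same half of the offspring. An occasional good SNP among them would not rule out a loss. I will score any such block as present or absent and compare fibre lengths.

My first primers should bind both A and D, on either side of bases where they differ. Each parent should yield a product for Sanger sequencing. Two peaks at those bases mean both copies are there, and A alone points to missing D. A blank D-specific PCR would leave me wondering about the reaction.

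If D looks absent, I will get about tenfold long-read coverage and align it to a contiguous assembly, ideally of the other parent, dropping secondary alignments. Regional depth divided by the chromosome average should be about zero for D, with A at two for replacement or one for plain deletion.

For the borders, I will break reads that change subgenome into 15-mers, remove the shared ones and see where the remainder switch. Both junctions need PCR and sequencing. One can become our routine assay once it is validated on known heterozygotes.

Then I will catalogue everything lost, doubled or interrupted, searching the sequence for unannotated homoeologues. Sequence and expression must be compared copy by copy, since summed expression could even increase. Choosing among those genes will take functional tests.

If the neighbours call normally and both depths are normal, her cloning plan stands.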